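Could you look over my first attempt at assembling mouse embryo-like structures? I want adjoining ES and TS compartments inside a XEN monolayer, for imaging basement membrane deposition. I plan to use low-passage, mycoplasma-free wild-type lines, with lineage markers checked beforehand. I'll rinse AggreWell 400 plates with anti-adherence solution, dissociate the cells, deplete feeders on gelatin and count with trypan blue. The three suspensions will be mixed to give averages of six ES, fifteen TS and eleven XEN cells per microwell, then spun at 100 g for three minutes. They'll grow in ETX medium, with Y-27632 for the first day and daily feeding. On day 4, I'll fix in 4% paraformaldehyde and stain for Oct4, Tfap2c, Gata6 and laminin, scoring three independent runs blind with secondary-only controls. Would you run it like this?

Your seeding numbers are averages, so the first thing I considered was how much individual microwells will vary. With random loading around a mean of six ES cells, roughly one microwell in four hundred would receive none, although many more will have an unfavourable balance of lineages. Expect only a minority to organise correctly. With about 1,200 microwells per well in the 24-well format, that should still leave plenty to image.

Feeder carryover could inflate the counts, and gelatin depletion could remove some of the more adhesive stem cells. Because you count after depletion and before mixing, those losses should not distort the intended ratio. The intended ratio is another matter. Might eleven XEN cells cover six ES cells before TS can attach? Geometry only makes that possible; the rest comes from a limited set of experimental results. XEN outcompetes TS for the ES surface, and at around ten per microwell it can seal ES off. Sorting largely ends within a day, so waiting until day 4 is unlikely to help. Labs differ on this, so check your lines.

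I would seed five XEN cells per microwell, keeping six ES and fifteen TS. Add two wells, one at five and one at eleven, to fix at 24 hours and stain with your lineage markers. Fully wrapped ES with TS outside at eleven, but ES–TS contact under a partial coat at five, would confirm the excess. Good contact at both would mean your lines tolerate either dose, while poor contact at both would call for fewer XEN still or point to another sorting problem.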